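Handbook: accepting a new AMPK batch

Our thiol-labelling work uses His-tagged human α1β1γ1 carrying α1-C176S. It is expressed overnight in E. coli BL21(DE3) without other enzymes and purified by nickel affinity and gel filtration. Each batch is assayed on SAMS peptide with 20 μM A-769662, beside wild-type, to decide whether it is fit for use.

C176S is the detail that matters, because it prevents the β1-Ser108 autophosphorylation that sensitises bacterial wild-type to A-769662. Good batches can therefore fail this test.

1. Blot both proteins for pSer108 and total β1, since evidence for this effect is limited. Expect phosphate only on wild-type.
2. Judge function with A-769662 plus AMP, because together they activate unphosphorylated enzyme.
3. Before comparing drug responses, treat both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau, so that they start from matching states.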